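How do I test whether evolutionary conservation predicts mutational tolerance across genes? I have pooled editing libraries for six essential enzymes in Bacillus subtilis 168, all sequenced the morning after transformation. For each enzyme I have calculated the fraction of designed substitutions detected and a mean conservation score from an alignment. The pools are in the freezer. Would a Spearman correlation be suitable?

First remeasure tolerance after about 15 additional generations of growth. The morning after transformation, lethal edits can still yield reads, and they fade faster for some enzymes than for others. An uneven excess of just several percentage points can reorder similar genes, and Spearman's correlation depends entirely on that order.

Revive the pools overnight and save a starting sample. Propagate each in triplicate, never exceeding OD600 0.5, and carry over roughly 1,000 edited cells per variant. Each passage contributes log2(final OD/starting OD) generations. Sequence generations 0, 5, 10 and 15 at similar depth per variant.

Track the fraction of edits with under about ten reads. When it has approximately plateaued in all six libraries, recalculate your detected fractions at that same generation for every gene. Support for 15 generations comes from only a few E. coli genes, so keep going if any of yours is still losing variants.

Spearman is then reasonable, although six genes give little power. Use an exact permutation test and show the individual points.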